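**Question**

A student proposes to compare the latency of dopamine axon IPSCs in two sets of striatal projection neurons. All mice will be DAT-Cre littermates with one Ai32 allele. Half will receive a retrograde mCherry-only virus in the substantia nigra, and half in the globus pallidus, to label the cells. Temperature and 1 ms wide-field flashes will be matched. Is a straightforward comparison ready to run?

**Model answer**

A design involving both viruses and a reporter allele raises the possibility of unequal triggers. A consistently slower trigger shifts mean timing without necessarily widening its spread. Reporter ChR2 can do this relative to viral ChR2, probably through lower expression, and the shift could be mistaken for a difference between synapses.

That requires two sources of opsin, however. These viruses deliver only a fluorescent label, and every axon gets its ChR2 from the same allele, so there is no offset between routes. The student should proceed, measuring from flash onset to current onset and comparing per-cell mean latencies directly.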